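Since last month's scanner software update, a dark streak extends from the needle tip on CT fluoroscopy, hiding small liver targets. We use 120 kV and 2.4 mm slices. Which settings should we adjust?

Check the reconstruction settings first, particularly metal artifact reduction and the kernel. The streak is beam hardening and photon starvation along the needle, and the update may have reset whatever was suppressing it. Compare DICOM headers from before and after, including tube current. Restore the old values, use a smooth soft tissue kernel, and try metal artifact reduction both on and off if your fluoroscopy mode offers it, since it can create its own streaks around needles.

If that is not enough, go from 120 to 135 or 140 kV, accepting less iodine contrast and more dose unless you lower the mA. Extra mA helps grainy streaking but does little for a solid dark band. Keep 2.4 mm slices, as thicker ones blur small targets, and widen the window slightly. Ten minutes with your usual needle in a phantom, changing one setting at a time, should show which matters.

For cases in the meantime, withdraw the solid stylet for check images, or angle the needle or gantry 5 to 10 degrees so the shaft leaves the scan plane. Confirm the true tip on adjacent slices when you do. Ultrasound is often better for small liver lesions if you can see them.

If matching the old settings does not restore the image, send the vendor both sets and request recalibration or a rollback.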